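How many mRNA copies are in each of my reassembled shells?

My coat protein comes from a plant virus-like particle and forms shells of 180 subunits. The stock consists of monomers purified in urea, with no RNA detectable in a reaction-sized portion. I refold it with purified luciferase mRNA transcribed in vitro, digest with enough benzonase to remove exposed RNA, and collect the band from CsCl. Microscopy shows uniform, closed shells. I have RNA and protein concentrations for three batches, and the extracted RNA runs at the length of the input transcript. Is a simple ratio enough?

A molar ratio will do the job here, and you can treat the protected RNA as cargo.

The ratio overstates loading when shells are banded from cell lysate and cellular RNA complexes come along with them. Some of that RNA withstands benzonase, so those preparations must be compared with the same gradient position from capsid-free cells. You began with monomers that had no detectable RNA and added one purified transcript. That leaves no source of such complexes, and there is no reason to grow mock cultures.

First, make sure that both concentrations refer to the same dialyzed sample and fall within their assays' standard curves. Correct for dilutions and for RNA lost during extraction. Use a protein assay that tolerates RNA, since RNA adds substantially to absorbance at 280 nm.

Second, divide the RNA mass concentration by the transcript's molar mass. If you lack an exact value, use about 320 grams per mole for each nucleotide, including any poly(A) tail.

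Third, divide the protein mass concentration by the molar mass of one subunit, and then by 180. This gives the molar concentration of shells.

Fourth, divide the RNA molarity by the shell molarity. With both mass concentrations in the same units, the complete formula is:

Copies per shell = (RNA concentration × 180 × subunit molar mass) / (protein concentration × RNA molar mass).

Finally, calculate this separately for each batch and report the mean and standard deviation. Your gel supports using the full transcript's mass, and your micrographs support using a single shell size.

Describe the answer as an average over the recovered shells. A value below one suggests that some lack a transcript, but a bulk measurement does not show how copies are distributed among individual particles.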